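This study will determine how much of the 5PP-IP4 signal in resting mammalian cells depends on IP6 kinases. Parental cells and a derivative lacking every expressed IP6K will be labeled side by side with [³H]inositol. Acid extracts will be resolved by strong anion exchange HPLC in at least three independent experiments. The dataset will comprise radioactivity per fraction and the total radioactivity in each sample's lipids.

Counts in a fraction come from every labeled compound eluting at that time. At the 5PP-IP4 position, these appear to include a second species that persists without IP6Ks. Treating the entire peak as 5PP-IP4 would therefore inflate it, while discarding it would lose a signal that can be mostly IP6K-dependent even at rest.

1. We will accept the knockout only if IP6K3, IP7 and IP8 are undetectable.
2. Standards will define separate windows for 5PP-IP4 and the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak. This is essential, because the earlier peak is expected to grow in the knockout and would conceal the decline in a shared window.
3. Each window's counts will be divided by lipid counts.
4. For each experiment, R will be the normalized knockout value divided by the parental value in the 5PP-IP4 window. The IP6K-dependent share will be 1 − R.

Residual signal will be reported as unidentified. If it increases upon knockout, our share will be too low. Because these expectations rest on one line and one separation method, no value of R will be assumed.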